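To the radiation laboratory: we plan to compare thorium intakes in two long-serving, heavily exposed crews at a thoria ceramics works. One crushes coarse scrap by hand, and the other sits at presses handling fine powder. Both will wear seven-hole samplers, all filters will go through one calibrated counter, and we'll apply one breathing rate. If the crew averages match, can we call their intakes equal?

Differences between counters needn't concern you, since you are using only one.

However, you would be comparing stand-ins for intake under unlike conditions. A bias cancels only if it is the same on both sides, and identical equipment doesn't ensure that.

The crushers make larger particles, which these heads can undersample twofold or worse, and they breathe harder. A match could therefore hide a higher intake. Such effects probably contribute to mineral sands bioassay running three to four times above air estimates, though for ceramics any gap remains a suspicion.

Before claiming equality, check the most exposed members of both crews by urine or lung measurement, where the predicted signal is detectable. Send us repeated 24-hour urines, including unexposed controls. We'll model intake using each crew's measured particle size and length of service, for comparison with air data over that period. Also validate the samplers for both dusts, test for differences within crews, and assign breathing rates by workload.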